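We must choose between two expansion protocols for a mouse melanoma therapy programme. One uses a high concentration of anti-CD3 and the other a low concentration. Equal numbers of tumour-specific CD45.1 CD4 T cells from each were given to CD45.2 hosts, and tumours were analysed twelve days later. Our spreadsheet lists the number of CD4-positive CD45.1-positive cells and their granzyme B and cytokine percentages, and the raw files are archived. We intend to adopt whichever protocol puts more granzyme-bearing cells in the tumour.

Regate the raw files on all live CD45.1 singlets, and split by CD4 afterwards, before ranking the protocols. The reason follows from what each spreadsheet row contains.

After a week or more with tumour antigen, activated donors may include many CD4-negative cells, which tend to be richer in granzyme and poorer at cytokine co-production. Call their share f, measured without restimulation. If the spreadsheet count is C, the tumour actually holds C/(1 − f) donors, of which Cf/(1 − f) were omitted.

Let p and q be the granzyme-positive fractions of the CD4-positive and CD4-negative subsets. The quantity you want is then

G = Cp + Cqf/(1 − f).

The spreadsheet supplies only the first term. If half the donors lack CD4 and q exceeds p, it misses most of G. Stronger stimulation may raise f, so the error need not cancel between protocols and could reverse their order.

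Calculate G for every mouse and compare the groups on that basis. Confirm the choice by measuring tumour burden, since these cells have not been shown to be necessary for tumour control.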